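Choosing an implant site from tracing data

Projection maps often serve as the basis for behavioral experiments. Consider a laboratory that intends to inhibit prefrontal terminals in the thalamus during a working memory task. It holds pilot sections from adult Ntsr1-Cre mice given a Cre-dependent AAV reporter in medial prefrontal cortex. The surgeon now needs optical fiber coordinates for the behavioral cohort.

The usual approach is to accept the line as corticothalamic and aim at the brightest thalamic patch. This borrows an identity established in primary cortex, and it can place the fiber over very few labeled terminals.

Prefrontal labeling is inconsistent across laboratories. One pattern, seen with GN220, consists of relatively few layer 5a neurons with dense nucleus accumbens projections and no layer 6 cells. The other, seen with a line listed as GN209, is chiefly layer 6 corticothalamic, with scattered layer 5 neurons. A founder effect has not been tested, so each colony needs checking.

First verify the line's identity. Next, immunostain the reporter and count cell bodies against calbindin (layer 2/3), Ctip2 (layers 5b and 6) and FoxP2 (layer 6). Layer 5a separates the first two bands. Finally, divide axon length by imaged volume in both accumbens and mediodorsal thalamus, and compare the two within each animal.

Choose thalamic coordinates only when layer 6 cells and thalamic axons are both evident. A layer 5a pattern calls for validating another driver, such as FoxP2-Cre.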